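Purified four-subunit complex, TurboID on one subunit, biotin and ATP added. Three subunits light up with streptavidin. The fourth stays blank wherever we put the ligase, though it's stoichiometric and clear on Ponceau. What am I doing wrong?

Probably nothing. My best bet is that the fourth subunit accepts biotin poorly, perhaps because it has no accessible lysines. TurboID's reactive biotin needs an exposed primary amine, so a subunit can sit right beside the ligase and still stay blank. The other three show that the reaction works, Ponceau shows that it transfers, and moving the ligase makes distance a less likely explanation.

If you have a version with TurboID on the fourth subunit itself, look at that lane. Strong labeling of the other three, above a free TurboID control, supports proximity, and a faint fusion band alongside them points to a poor substrate. A bright fusion band is less informative, since the biotin may be on TurboID itself.

Count the subunit's lysines, then check a structure or AlphaFold model for whether they're buried or covered by partners. The quickest experiment is to treat the intact complex with a roughly twentyfold molar excess of sulfo-NHS-biotin for 30 minutes at room temperature, alongside an SDS-denatured sample. Use HEPES or PBS, since Tris competes, then quench and blot.

If it labels only after denaturation, its amines are hidden. If it stays blank in both, it has essentially none available. If it labels in the native complex, TurboID probably isn't reaching it, so try a longer flexible linker and a longer incubation.

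If you need a signal from that subunit, add a short lysine-containing tag such as FLAG to an exposed end, or try APEX2 if it has surface tyrosines. If you only need to show that it belongs to the complex, co-elution on size exclusion or mass photometry will do. Bear in mind that it could also be a false negative in cellular TurboID experiments, so use it as the bait there and judge the fusion by its localization and labeling of partners, even if its own band is faint.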